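A control that undergoes part of the change being studied makes that change look smaller. Chlamydia infection, for example, adds methyl marks to host histones. Replacing the medium to deliver an inhibitor reduces those marks even in solvent controls, possibly by resupplying the enzymes that erase them, so less remains to inhibit.

In RNA interference screens, a supposedly neutral RNA may dim the reporter, perhaps by silencing an unintended gene. Candidates that dim it just as much are passed as having no effect on expression. In both cases, untouched cells expose the shift.

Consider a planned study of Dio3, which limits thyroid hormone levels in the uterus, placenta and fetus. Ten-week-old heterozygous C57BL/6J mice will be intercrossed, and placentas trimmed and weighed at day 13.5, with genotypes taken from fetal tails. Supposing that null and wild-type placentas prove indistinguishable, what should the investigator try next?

Every control here comes from a pregnancy that the mutation could influence, and a change affecting whole litters cancels within them. The intercross pregnancy corresponds to the fresh medium, and the wild-type sibling to the control RNA. Nothing corresponds to untouched cells. More intercrosses would only strengthen the mistaken conclusion that the placentas are normal.

In this line, placentas of all intercross genotypes tend to be heavy at this stage, and even wild-type fetuses can be delayed or malformed, perhaps through hormone exposure. A faulty RNA can be replaced, but siblings must stay, because they isolate the effect of fetal genotype.

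The investigator should repeat the intercross alongside wild-type × wild-type matings from the same colony, matched for age and parity. Genotypes are then compared within litters, and the two wild-type groups between crosses, with each dam counted once. If those groups differ, check mating times and litter sizes, and report both baselines.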